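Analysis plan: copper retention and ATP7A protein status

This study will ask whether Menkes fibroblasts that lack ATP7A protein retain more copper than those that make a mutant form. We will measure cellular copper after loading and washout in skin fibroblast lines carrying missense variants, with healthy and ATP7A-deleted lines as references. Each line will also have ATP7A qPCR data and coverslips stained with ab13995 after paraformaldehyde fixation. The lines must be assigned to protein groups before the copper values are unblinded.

**Group assignment.** No line will be classed as lacking protein on its coverslip alone. About a third of unstained missense lines are expected to have normal bands, and misplacing them would distort the copper comparison. Normal qPCR values will not establish protein presence, because exon skipping can leave total mRNA unchanged.

**Protein measurement.** All lines will be Western blotted beside both references at 25 µg per lane. Membranes will be incubated with ab13995 (1:1,000) and anti-GAPDH (1:5,000) overnight at 4 °C. Loading-corrected bands will define normal, reduced and undetectable groups.

**Discordant lines.** Unstained lines with normal bands will join the normal group, annotated "protein present, location unresolved". High retention in these lines will not be attributed to protein loss.

**Follow-up.** Reduced and undetectable lines will undergo RT-PCR sequencing across the mutated exon, with healthy cells for comparison.

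**Primary comparison.** Unstained lines that cannot be blotted will be excluded as having unknown protein levels. We will then fix the assignments and compare copper retention across the three groups, with each patient line counted once.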